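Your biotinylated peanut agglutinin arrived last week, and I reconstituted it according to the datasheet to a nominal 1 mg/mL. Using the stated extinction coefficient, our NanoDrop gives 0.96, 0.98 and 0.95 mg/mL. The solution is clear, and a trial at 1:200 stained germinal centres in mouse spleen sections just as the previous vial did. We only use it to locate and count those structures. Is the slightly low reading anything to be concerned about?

No, that's nothing to be concerned about. Your readings average about 0.96 mg/mL, within 4% of nominal, which is normal variation for reconstitution and NanoDrop measurement. The solution is clear and stains just as your previous vial did, so treat it as 1 mg/mL and keep using it at 1:200.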